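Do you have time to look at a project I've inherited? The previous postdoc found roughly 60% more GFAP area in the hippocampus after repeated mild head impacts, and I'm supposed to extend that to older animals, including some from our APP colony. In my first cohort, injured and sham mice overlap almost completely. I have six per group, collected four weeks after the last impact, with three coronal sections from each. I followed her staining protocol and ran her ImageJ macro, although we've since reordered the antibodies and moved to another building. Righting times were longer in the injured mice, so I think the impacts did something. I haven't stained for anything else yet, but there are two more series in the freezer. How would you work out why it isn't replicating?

My first suspect is the staining or measurement, because a macro with a fixed threshold can fail with a new antibody lot or changed microscope settings. The quickest test is to run it on her original images and confirm you get her numbers. Then inspect its masks on yours, checking pixel size, bit depth, saturation and region outlines. Confirm that both reordered antibodies are the same products, too.

Next, if any of her tissue survives, stain her injured and sham sections alongside a few of yours. If her difference disappears, titrate the antibodies on spare tissue and reset the imaging and threshold, blind to group. If it holds while your groups still overlap, look to the animals. Without her tissue, a plaque-bearing APP section is a useful positive control, though it only proves you can detect strong focal gliosis.

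The next likeliest cause is a milder injury. Longer righting times show an acute effect but don't guarantee gliosis at four weeks, so compare the actual times with hers. Recalibrate the rig after the move, and check the tip, head support, impact spacing and anesthesia. Alternatively, your shams may be high, especially if this cohort is older or includes APP carriers, since age and amyloid can both raise GFAP. In side-by-side staining, two low groups suggest weak injury, while two high groups suggest a raised baseline.

Sampling could also contribute. Her 60% may be an overestimate, and six per group can miss a smaller effect, so see whether your confidence interval actually excludes hers.

Once the assay checks out, use one freezer series for GFAP and Iba1 on about six matched sections per mouse. Include corpus callosum and optic tract, which often respond more strongly than hippocampus, and keep the last series in reserve. If those regions are also negative, run a small young wild-type cohort under her exact conditions before committing any aged or APP mice.

When you get to plaque-bearing mice, whole-hippocampus area may hide gliosis, because GFAP can rise near plaques while falling elsewhere. Evidence for this is mixed, so check in your line by size-filtering the same masks with Analyze Particles to keep only clusters, and report total and clustered area by subregion.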